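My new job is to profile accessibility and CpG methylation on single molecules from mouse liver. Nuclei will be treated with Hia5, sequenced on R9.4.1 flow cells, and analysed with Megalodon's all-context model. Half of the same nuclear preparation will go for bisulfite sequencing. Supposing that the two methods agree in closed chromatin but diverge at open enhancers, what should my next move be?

Most people would blame a different mix of cell types in the two samples, but both halves come from one pool of nuclei.

I'm more interested in the fact that my probe writes onto the molecule whose natural marks I want to read, and both reach me through one trace. A classifier can be good at either modification and still fail where they overlap, probably because together they make a signal it hasn't learned. Its errors would then gather wherever the probe is most active.

For me that means open enhancers, where Hia5 adds the most 6mA. I might report unusual enhancer methylation that is really a calling error, and I have no grounds for predicting its sign. The limited evidence comes from control DNA and antibody-directed labelling in human cells, so for accessibility labelling in liver this is a strong suspicion that I need to test.

On R9.4.1 reads containing 6mA, the joint Megalodon model gives up much of its CpG accuracy, whereas hidden Markov model callers keep theirs without needing to represent the adenine mark. I'll therefore reanalyse the same raw data with Guppy, minimap2 and Nanopolish, discarding CpG calls with log-likelihood ratios between −1.5 and 1.5. Accessibility will come from a separate nanoHiMe pass for 6mA, in windows of about 50 bp. Then I'll compare each CpG caller with bisulfite, using correlations and mean signed differences in open and closed chromatin separately. If the caller is responsible, Nanopolish should narrow the gap at enhancers.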